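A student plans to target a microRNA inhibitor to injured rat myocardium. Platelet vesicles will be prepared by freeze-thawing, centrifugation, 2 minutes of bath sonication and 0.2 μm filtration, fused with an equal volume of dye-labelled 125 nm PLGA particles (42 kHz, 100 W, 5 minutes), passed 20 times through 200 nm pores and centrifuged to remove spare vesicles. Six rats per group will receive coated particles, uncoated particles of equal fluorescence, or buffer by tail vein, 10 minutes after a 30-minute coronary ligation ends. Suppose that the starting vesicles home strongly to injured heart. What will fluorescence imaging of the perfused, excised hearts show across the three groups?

Homing depends on platelet adhesion proteins reaching the particle surface intact and facing outward, so the first question is whether coating destroys them. The starting vesicles have already survived freezing, sonication and filtration with strong homing. Five more minutes in a bath and passage through 200 nm pores mainly break and reseal lipid bilayers, and integral receptors travel with the membrane. Provided that the bath stays cool, extensive denaturation is unlikely. Erasing the advantage would require losing most of the adhesive activity, since each particle carries multiple receptors and binds multivalently. A 125 nm core gains only roughly 15–20 nm in diameter, so it also fits through the pores.

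A second consideration is passive accumulation. Reperfused myocardium has leaky microvessels, and perfusion will not remove particles that have escaped into tissue or lodged in obstructed capillaries. Uncoated particles should therefore give a real signal. However, bare PLGA is cleared quickly by liver and spleen, while coated particles share the same passive access and can additionally bind activated endothelium, exposed matrix and recruited leukocytes. Passive entry should narrow the contrast without abolishing it.

The expected order is coated particles brightest, uncoated particles weaker but above background, and buffer showing only autofluorescence. The coated signal should concentrate in the injured left ventricular territory below the ligature, with little in remote myocardium. The exact ratio will depend on the dye and imaging time, but the coating should retain a clear targeting advantage.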